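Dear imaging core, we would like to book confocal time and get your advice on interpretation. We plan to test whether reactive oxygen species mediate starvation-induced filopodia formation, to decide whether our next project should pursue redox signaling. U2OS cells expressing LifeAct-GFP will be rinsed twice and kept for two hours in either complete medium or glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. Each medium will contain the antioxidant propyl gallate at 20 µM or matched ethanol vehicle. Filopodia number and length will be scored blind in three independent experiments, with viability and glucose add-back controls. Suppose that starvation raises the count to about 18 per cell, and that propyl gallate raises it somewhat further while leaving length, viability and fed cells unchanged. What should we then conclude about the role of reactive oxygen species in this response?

Your starvation medium contains about 75 µM albumin, nearly four molecules for every molecule of propyl gallate. Albumin binds small phenolic compounds, and even a modest dissociation constant of 100 µM would remove around 40% from solution, with tighter binding leaving only a few micromolar free. That might still slow lipid oxidation, but I would not assume it intercepts a local peroxide signal in cells that already contain millimolar glutathione and very fast peroxidases.

I also can't be sure which way the compound pushes. Gallates can oxidize in warm, iron-containing medium and generate hydrogen peroxide. Even partial conversion of 20 µM could supply a few nanomoles per milliliter, comparable to all the glutathione in a few hundred thousand cells. Fed cells should clear that easily by regenerating NADPH from glucose, whereas starved cells may struggle. Pyruvate, if your DMEM includes it, would make this much less likely.

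So the extra filopodia could mean that oxidants normally restrain the response, or that the treatment added oxidants and drove it harder. Propyl gallate could also interfere with respiration, on which cells without glucose depend, although I am less persuaded of that at this dose. All three explanations allow fed cells to remain unchanged.

Your controls do dispose of some alternatives. Matched ethanol accounts for the solvent, and blind scoring guards against biased counting. Unchanged viability argues against retraction fibers on dying cells, while glucose add-back tests whether glucose is the trigger. None of them tells me whether oxidant levels fell.

I would conclude only that 20 µM propyl gallate failed to suppress the response and modestly increased it in this medium. I am confident that this leaves the role of reactive oxygen species open, so I would neither pursue nor abandon the project on that basis. Book the time, and include parallel dishes with a peroxide sensor such as HyPer7 in all four conditions, using cells without LifeAct-GFP because the spectra overlap. That will show whether starvation raises peroxide and which way your treatment moves it.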